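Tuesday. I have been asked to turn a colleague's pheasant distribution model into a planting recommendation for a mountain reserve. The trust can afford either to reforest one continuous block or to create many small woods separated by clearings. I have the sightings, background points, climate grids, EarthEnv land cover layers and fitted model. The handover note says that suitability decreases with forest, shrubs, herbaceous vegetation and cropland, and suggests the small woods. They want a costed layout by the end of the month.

The layout depends on whether these birds really favour edges, and I don't know that yet. EarthEnv merges several maps, so its scores blend cover with agreement. Where the maps conflict, as they often do in mountains, no class scores highly. Four contrasting classes falling together could simply mean that the pheasants live on badly mapped slopes. Those slopes might be unbroken forest.

Before costing anything, I'll take the highest class score in each pixel, leaving out open water but including the land classes my colleague dropped. I'll map that beside suitability and compare sightings with background points, since there is no accepted threshold.

If the best sites have unusually low maxima, the model cannot justify clearings. True mosaics, vegetation that fits no class and mapping mistakes would all look alike. A diversity index from these layers won't help, because disagreement inflates it too. I would need independent, finer imagery or ranger plots at the sightings, and I'll tell the trust that the choice of layout must wait for that check.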